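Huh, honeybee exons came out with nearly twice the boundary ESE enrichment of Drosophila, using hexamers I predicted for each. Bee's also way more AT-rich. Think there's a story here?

Possibly, but my first bet is base composition. ESEs tend to be A-rich, and if bee exons get more AT-rich towards their ends, almost any A-rich hexamer set will look enriched there. You also used a different set for each species, so the twofold gap could reflect the predictions as much as the exons.

The quickest check is to scan both species with both sets, plus their intersection. If the excess follows the bee hexamers, suspect the predictions, whereas if it stays with bee exons, it belongs to the sequence. Either set could be at fault, since a C-rich, A-poor fly set could understate fly enrichment. Check each set's base composition and whether its codons favour the amino acids that become commoner near that species' junctions. If the two species have similar amino acid trends but one set runs against them, use the other set for both. Predict on half the genes and score the other half, since hexamers chosen for being common near boundaries are guaranteed to be enriched there.

Then compare each set with about 1,000 random sets matched for size and base composition. Separately, shuffle synonymous codons within each gene, which preserves the protein and its codon usage. That test is conservative, as it discards signal carried by amino acid choice. Use internal coding exons of similar lengths, drop the three bases nearest each junction, and report observed over expected with intervals from bootstrapping genes. Bee GC content varies a lot along the genome, so split its genes into GC bins too. If the gap vanishes in bins that overlap with fly, composition is probably the explanation.

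If it survives, there could well be a story about how much help the splice sites need. I'd ask whether enrichment rises with weaker splice sites and longer flanking introns within each species, then compare orthologous exons. Lower synonymous divergence inside the motifs than at matched sites nearby, using other Apis and Drosophila species, would be good evidence that they function. Exclude CpG sites there, because bees methylate gene bodies and flies essentially don't.

Two species can't establish a link with AT content, so for that claim add several insects, such as Nasonia, Bombus, Tribolium and Anopheles, and correct for phylogeny.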